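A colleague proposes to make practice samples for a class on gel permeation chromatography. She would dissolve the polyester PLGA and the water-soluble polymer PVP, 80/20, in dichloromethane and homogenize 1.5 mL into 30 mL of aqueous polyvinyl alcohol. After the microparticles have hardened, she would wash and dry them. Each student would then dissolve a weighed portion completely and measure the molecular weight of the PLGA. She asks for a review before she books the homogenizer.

Her plan suits its purpose. The amount of polymer solution relative to water needs close control when pores matter, because this blend gives micron-scale pores at 2–2.5% v/v, submicron ones at 1%, and small ones or none from 3%. Her batch is at 5%, so it will be comparatively dense. However, the students will dissolve every particle before measuring anything, which erases whatever structure it had. She can choose the volume for particle size and yield alone. She should keep the 1.5 mL and make the batch as planned.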